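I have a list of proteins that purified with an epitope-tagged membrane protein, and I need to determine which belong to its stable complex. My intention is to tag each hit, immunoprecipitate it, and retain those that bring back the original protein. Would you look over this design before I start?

That filter could throw away authentic subunits, whose recovery is sometimes one-directional. Base the decision on native electrophoresis of mildly solubilized membranes instead.

1. Blot for bait and hits alongside cells lacking the tags, as anti-HA background can mimic a large assembly.
2. Retain hits showing repeatable co-migration plus specific precipitation either way.
3. Where no matching band appears, reduce detergent through a dilution series, because it may have detached that subunit alone. Only afterward consider a new tag, exclusion or simple association.

The evidence is mixed across systems, so try these criteria on a known subunit.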